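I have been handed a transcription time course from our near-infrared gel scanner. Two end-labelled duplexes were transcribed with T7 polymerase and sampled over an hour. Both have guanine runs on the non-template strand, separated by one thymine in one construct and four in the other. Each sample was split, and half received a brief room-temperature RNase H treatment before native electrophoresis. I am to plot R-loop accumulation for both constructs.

An R-loop can partly survive RNase H when its displaced strand folds into a stable G-quadruplex (G4). Short loops and mild digestion favour survival, so plotting the signal lost would probably depress my one-thymine curve most.

I will take each point from the untreated half: R-loop % = 100 × (faster shifted band + slower shifted band) / total lane DNA signal. I expect a DNA G4 in the faster R-loop and a DNA:RNA G4 in the slower, so I will also plot them separately.

Those assignments need another gel. Replacing GTP with ITP plus GMP should abolish both bands, whereas 7-deaza-GTP plus GMP should abolish only the slower. Untranscribed DNA, slowly cooled from 95 °C in 100 mM KCl and 40% PEG-200, will mark where G4 alone runs. Anything matching that marker or persisting with ITP stays out pending further evidence.

Resistance is not consistent between laboratories, so I should follow digestion of our constructs over time at 25 °C and 37 °C, with the marker alongside.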